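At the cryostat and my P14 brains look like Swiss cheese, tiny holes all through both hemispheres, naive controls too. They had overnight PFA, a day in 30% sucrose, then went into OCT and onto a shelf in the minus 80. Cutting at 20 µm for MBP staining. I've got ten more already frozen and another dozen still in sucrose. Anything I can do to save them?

That sounds like ice crystal damage from slow freezing on the shelf, possibly worsened by incomplete sucrose infiltration. The dozen in sucrose should be fine, but holes in the frozen ones are permanent.

Leave the unfrozen brains in 30% sucrose at 4°C until they sink, often two or three days. Blot them, embed in minimal OCT and freeze in isopentane chilled on dry ice to around minus 40 to 50°C. Remove them once the block is solid white, then store sealed at minus 80. Powdered dry ice also works if you have no isopentane. Freeze and cut one control before committing the rest. If it still has holes, check the PFA and sucrose preparation.

Cut a test section from each of the frozen ten, since severity may vary. Thawing, returning to sucrose and refreezing can improve cutting but won't restore the structure. Mildly affected brains may still give you hemisphere areas and a gross ipsilateral to contralateral MBP ratio, though I wouldn't trust fine fibre measurements.

Check how your groups divide between the two batches, and record freezing method for each brain, so it doesn't masquerade as a treatment effect.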